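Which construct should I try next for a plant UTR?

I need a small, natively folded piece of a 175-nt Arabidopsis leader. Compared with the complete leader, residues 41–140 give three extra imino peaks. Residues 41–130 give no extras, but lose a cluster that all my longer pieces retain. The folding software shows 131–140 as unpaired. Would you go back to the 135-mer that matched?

Try the gap first. Keep the start at 41 and make every end from 131 to 139. Your longer piece may carry a mispairing tail, while the shorter may lack a residue needed for a distant contact. The window between them could be one nucleotide wide, whatever software or probing calls unpaired.

Then continue in 10-nt cuts at the 5′ end, going past failures because shorter pieces can refold correctly, and finish that end in single steps too. Keep the shortest whose imino spectrum retains the core signals, including that cluster, without extras.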